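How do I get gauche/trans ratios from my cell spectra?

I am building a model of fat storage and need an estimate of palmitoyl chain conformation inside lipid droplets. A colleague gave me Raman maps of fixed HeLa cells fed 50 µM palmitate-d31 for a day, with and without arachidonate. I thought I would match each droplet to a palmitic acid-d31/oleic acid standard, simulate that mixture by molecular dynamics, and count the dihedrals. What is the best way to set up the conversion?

Change the standards before spending any computer time. A simulation only tells you about a droplet if the simulated material reproduces its spectrum. Your palmitate-only droplets are likely to be ordered, with a sharp C–D band that palmitic/oleic mixtures do not capture, probably because the acids mix poorly. You would still get a best match, but you would be counting dihedrals in the wrong material.

Use DPPC-d62 diluted with unlabeled DOPC. Dry chloroform mixtures onto calcium fluoride at x = DOPC/DPPC-d62 from 0 to 8, every 0.5. Baseline-correct and normalize the 2000–2300 cm⁻¹ region, build a smooth reference y(x), and fit each spectrum as αy(x) + βb + γν + δ. Here b is measured background, ν is wavenumber, and α and β are nonnegative. Palmitate-only droplets should sit close to pure DPPC-d62.

Now simulate matching bilayers and fit their palmitoyl gauche/trans ratio to p + rxⁿ/(q + xⁿ). Expect roughly 0.15 at the ordered end and a plateau around 0.4. This conversion assumes that conformation dominates band shape. Droplets peaking below the x = 0 standard are out of range, and converting them probably overstates their disorder.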